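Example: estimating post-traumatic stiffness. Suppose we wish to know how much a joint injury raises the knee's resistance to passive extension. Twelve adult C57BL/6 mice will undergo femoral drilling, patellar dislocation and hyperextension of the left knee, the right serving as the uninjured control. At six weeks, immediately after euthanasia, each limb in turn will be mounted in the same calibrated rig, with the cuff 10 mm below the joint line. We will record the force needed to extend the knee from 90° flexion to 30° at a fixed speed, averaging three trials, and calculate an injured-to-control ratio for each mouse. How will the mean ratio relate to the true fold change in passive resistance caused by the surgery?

The gauge records force, whereas resistance to rotation is a torque, equal to force multiplied by the perpendicular lever arm. Because the cuff position and rig geometry are the same on both sides, the lever arm cancels in the ratio. Both knees also move through the same arc at the same speed, which matters because soft tissues resist more when stretched further or faster. Pairing removes much of the variation due to body size and age.

We might wonder whether rigor mortis could stiffen whichever limb is tested second. For that to distort the ratio, appreciable rigor would have to develop between the two measurements. Mounting a limb and making three pulls takes minutes, whereas rigor in a resting mouse at room temperature develops over roughly an hour or more. With testing beginning immediately after euthanasia, both limbs should be finished before it contributes much.

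The measured resistance includes the capsule, ligaments and muscles crossing the knee. That suits our question, which concerns the total passive resistance produced by the surgery, whichever tissue supplies it.

Suppose, for illustration, that one mouse requires 0.10 N on the injured side and 0.05 N on the control side. At 10 mm, the torques are 1.0 and 0.5 N·mm, so force and torque both give a ratio of 2. Averaging three trials reduces reading error, but the sample size remains twelve mice. Since fold changes are multiplicative, a convenient summary is to average the twelve log ratios and convert that mean and its confidence interval back to the original scale.

The mean ratio should therefore approximate the true fold change in passive resistance over this arc at six weeks, within ordinary sampling error.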